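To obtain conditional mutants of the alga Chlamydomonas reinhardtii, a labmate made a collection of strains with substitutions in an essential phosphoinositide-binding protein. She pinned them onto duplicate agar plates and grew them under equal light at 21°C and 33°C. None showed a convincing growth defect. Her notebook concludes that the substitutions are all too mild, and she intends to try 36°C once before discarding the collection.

She should keep the collection, because two temperatures cannot show what happens between them. Her conclusion assumes that a mutant growing at 33°C must also grow at 30°C. Cells respond to heat, however, and the response can compensate for a defect. Some budding yeast boi1 mutants, for instance, fail at 35°C and recover at 37°C, perhaps because a rise in PI(4,5)P2 assists their impaired lipid-binding domain. Whether algae do anything similar is unknown, but checking costs only a few plates.

I would pin the strains at 21°C, 27°C, 30°C and 33°C, with the parent on every plate. She should measure the temperature beside the agar with the lamps on. Any strain that grows at 21°C and fails at a warmer setting is a candidate, including one that recovers at 33°C. She should retest candidates by serial dilution across the range, confirm rescue with the wild-type gene, and assign each its own restrictive temperature. A 36°C plate can be added if the parent tolerates it, but cannot replace the intermediate ones.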